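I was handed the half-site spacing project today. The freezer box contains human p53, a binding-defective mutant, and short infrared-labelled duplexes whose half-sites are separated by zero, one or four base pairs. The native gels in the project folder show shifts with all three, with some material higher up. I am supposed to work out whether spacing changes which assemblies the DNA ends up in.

I need size and DNA content for the same band, and more native gels won't give me size. Glutaraldehyde followed by SDS-PAGE will. Would I lose the probe, given how poorly duplex DNA reacts with glutaraldehyde? Not all of it, because mildly fixed p53 keeps short duplexes through a cold run. I can therefore read the dye directly on the protein ladder.

First I'll get a nonspecific competitor with a different infrared dye. Then I'll try fresh glutaraldehyde between 0.01% and 0.5%, expecting to settle on 0.025%. I want intact tetramers without the distorted migration of overfixing.

Each 50 µl reaction gets at most 2.5 µg protein and 250 ng DNA, 15 minutes at 25°C, and then 20 minutes of fixation. I need a protein-only lane, since ladders form without DNA, and the mutant, which should give a ladder with no dye.

I'll add SDS buffer and leave the tubes unheated, as I haven't tested retention after heating. The 4–12% MOPS gel runs at 4°C and 150 V until the 50 kDa marker has gone three-quarters of the way, so I should allow 3.5 hours. Free probe may be gone by then. I'll scan, stain for protein, and superimpose the images to compare relative DNA loading.

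The tetramer should sit around 260 kDa, with multiples every 200–250 kDa. For each lane I'll calculate R = double-tetramer dye / single-tetramer dye. I expect roughly 0.6 without a spacer, 0.4 with one base pair, and a quarter or less with four. Even nonspecific DNA lights up single tetramers, so specificity must come from competition and the upper bands.

I can't tell whether the DNA is bonded or trapped, or what fraction survives, so I won't report affinities. Any structural model will need native gel checks and perhaps electron microscopy.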